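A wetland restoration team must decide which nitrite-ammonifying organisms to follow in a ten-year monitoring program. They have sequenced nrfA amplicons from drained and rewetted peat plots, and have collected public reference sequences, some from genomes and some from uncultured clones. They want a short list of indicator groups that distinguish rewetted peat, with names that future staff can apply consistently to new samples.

**Question 1. Why might standard taxonomic assignment produce a poor indicator list?**

The history of nrfA conflicts with organismal taxonomy. Near-matching references may belong to different phyla, so a naive Bayesian classifier divides its votes and often stops at Bacteria. Meanwhile, a single taxon name can cover distant gene clades. If one increases after rewetting and another declines, pooling them can erase both signals.

**Question 2. How should the team obtain useful names?**

They should make the gene clade part of every label. First, they assign each reference copy to a published clade, using a protein tree with known members wherever a label is missing. The host's name must never decide the clade, and doubtful placements stay unassigned. Clones that fall inside a clade are retained with their empty ranks padded.

Next, they rewrite each lineage as `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. References from one clade now pool their votes at the top rank, and a taxon's different clades remain separate in summaries.

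Finally, they run classify.seqs in mothur on the OTU representatives, initially at a lenient bootstrap cutoff of 50. Each candidate indicator is recorded by clade and deepest supported taxon.

**Question 3. What else must be settled before the list is adopted?**

The OTUs should come from OptiClust, beginning at 97% similarity, because abundance-based greedy clustering can swallow distinct variants, blur their names, and mask a rewetting effect. The team should test the whole OTU table, including rarer members, and see whether the contrast holds over roughly ten rarefactions.

Improved accuracy from relabeling is not well established, so it needs a local check. Running the same references with and without prefixes shows how assignment changes at each rank. Held-out references reveal error rates and guide the final cutoff. Every chosen indicator should also be verified on the protein tree.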